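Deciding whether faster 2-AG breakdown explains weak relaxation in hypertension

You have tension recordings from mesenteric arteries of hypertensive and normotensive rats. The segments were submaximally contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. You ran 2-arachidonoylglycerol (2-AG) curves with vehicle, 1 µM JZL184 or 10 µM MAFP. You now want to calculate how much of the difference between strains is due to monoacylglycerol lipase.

These curves are made by recording lost tension and crediting it to 2-AG, so anything else that lowers tone enters the result. JZL184 above 300 nM and MAFP above 30 nM can relax these arteries unaided. Your concentrations are about 3 and 300 times those levels, so an apparent rescue could be a direct inhibitor effect. Restoring tension with phenylephrine does not remove that possibility. Obtain interpretable curves before comparing strains.

1. Reduce JZL184 to 300 nM and MAFP to 30 nM, allowing 40 minutes before 2-AG. Both act covalently, so inhibition builds during the wait.
2. In each strain, follow contracted segments with inhibitor alone or vehicle for a full curve's duration. Lower any concentration that reduces tone. This check matters most, because the direct relaxation is poorly documented and its threshold could differ between strains.
3. Apply cumulative 2-AG from 1 nM to 10 µM. Express relaxation as 100 × (contracted tension − current tension)/(contracted tension − baseline tension).
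4. Use pEC50 where curves level off, or area under the curve where they do not. Look for enhancement with both drugs, since MAFP also inhibits other hydrolases.
5. Confirm that neither drug enhances relaxation to anandamide. Also confirm that 3 µM capsazepine nearly eliminates the 2-AG response, as expected for sensory nerve TRPV1.
6. If enhancement is missing, extend the incubation or check inhibition before increasing the concentration. Give arterial homogenate 1 µM deuterated 2-AG for 20 minutes, then measure remaining 2-AG plus 1-AG by mass spectrometry. Little should survive without inhibitor.
7. Test whether the difference between inhibitor and vehicle is larger in hypertensive rats.

A larger difference supports a greater role for the lipase. Avoid assigning it an exact share of the deficit, because these conditions do not guarantee complete inhibition.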